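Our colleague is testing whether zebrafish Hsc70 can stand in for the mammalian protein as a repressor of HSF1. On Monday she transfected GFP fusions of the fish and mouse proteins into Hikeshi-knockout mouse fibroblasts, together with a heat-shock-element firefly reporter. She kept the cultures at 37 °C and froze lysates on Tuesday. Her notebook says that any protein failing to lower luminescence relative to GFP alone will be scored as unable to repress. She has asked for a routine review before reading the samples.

This design could fail both proteins even if both are good repressors. The fibroblasts lack Hsc70's nuclear import carrier, and overexpression cannot be counted on to get enough chaperone to HSF1. Most will stay in the cytoplasm, where firefly luciferase is an available client. Light scales roughly with luciferase production multiplied by the time the enzyme remains active, so her Hsc70 samples may well outshine the GFP control.

That expectation comes from limited evidence, namely GFP fusions read after one day in one human knockout line. Longer enzyme survival is a plausible cause that has not been demonstrated. She should establish the direction in her fibroblasts and avoid extending it to wild-type cells, heat shock or different reporters.

The revision that matters most is to reclone both proteins with a classical nuclear localization signal. Importin-α/β will then deliver them without Hikeshi, making the species comparison meaningful. She should run a dose series of each beside untargeted and export-tagged counterparts, photograph the GFP distribution, and include Hikeshi re-expression as an independent way to restore repression.

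Next she should find out what each chaperone does to the enzyme. This requires cells constitutively making nuclear or cytoplasmic luciferase, with or without added Hsc70. Dividing their light after two hours of 25 μg/ml cycloheximide by that of untreated partners gives retention. She should also normalize the reporter at each dose to parallel wells constitutively making the same firefly variant.

Finally, she should run qPCR for Dnajb1, Hsph1 and Hspa1a, keeping those that are well expressed at rest and fall after HSF1 knockdown. The fish protein counts as a repressor if it reduces these transcripts along with the light. Extra light with improved retention and flat transcripts points to a stabilized enzyme. If the transcripts climb as well, she should consider real HSF1 activation.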